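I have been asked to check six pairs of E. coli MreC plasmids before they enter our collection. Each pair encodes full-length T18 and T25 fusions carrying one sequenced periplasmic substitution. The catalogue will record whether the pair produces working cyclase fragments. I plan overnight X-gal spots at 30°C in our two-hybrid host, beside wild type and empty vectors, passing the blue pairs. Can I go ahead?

I'd be passing constructs on a readout that may need very little activity, and such readouts conceal partial losses. Cells that lose most of the receptor US28 can still signal strongly, probably because a little receptor nearly saturates the pathway. Similarly, anchored MreC mutants can stay blue despite weakened pairing, possibly helped by local concentration or native partners. If I were grading self-interaction, I would need the periplasmic domain alone, expressed in the cytoplasm.

But the catalogue asks only whether the fragments work. The membrane may well help a poor pair along, yet it can't get cyclase activity from a missing or dead fragment. Blue above the empty-vector control means that both are made and functional, however they were brought together.

So the plan is ready. I'll spot the full-length pairs as written and enter each blue one as "T18 and T25 fragments functional".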